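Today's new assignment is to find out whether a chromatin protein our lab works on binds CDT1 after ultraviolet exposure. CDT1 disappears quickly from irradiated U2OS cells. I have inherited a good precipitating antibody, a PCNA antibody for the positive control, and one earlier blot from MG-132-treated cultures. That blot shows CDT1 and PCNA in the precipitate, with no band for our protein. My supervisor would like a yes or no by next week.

The standard move is to protect CDT1 with MG-132 throughout, but that could weaken our protein's binding even while improving the CDT1 and PCNA bands. The precedent is slim, so I need to test it directly.

I will run an inhibitor-free time course and pick an early harvest with usable CDT1, adding dishes if necessary. Then I will compare mock and irradiated cells, each with and without drug, dividing background-corrected partner signal by precipitated CDT1. Meanwhile, the old blot means only that binding went undetected under proteasome inhibition.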